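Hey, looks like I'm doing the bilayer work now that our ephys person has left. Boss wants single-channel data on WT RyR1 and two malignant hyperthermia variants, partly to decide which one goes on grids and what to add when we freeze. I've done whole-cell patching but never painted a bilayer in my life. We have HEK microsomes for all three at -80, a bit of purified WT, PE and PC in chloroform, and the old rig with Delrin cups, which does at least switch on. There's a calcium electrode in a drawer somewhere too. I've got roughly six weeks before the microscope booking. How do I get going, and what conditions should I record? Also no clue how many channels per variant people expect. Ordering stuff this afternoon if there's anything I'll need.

Start with wild-type microsomes, allowing two weeks to learn, three to record and one to analyze. Today, order decane, CsCl, HEPES, EGTA, ATP, caffeine, ryanodine, ruthenium red, calmodulin, calcium standards, silver wire and fresh lipids if yours are old.

Dry PE and PC at about 4:1 and redissolve at 25 to 50 mg/mL in decane. Prime the aperture, let it dry, then paint, watching capacitance rise as the film thins. Use agar bridges, with 250 mM CsCl cis and 50 mM trans at pH 7.4. Add a few microliters of microsomes cis with about 100 µM calcium and stir. If nothing fuses, raise cis salt to 500 mM. After fusion, perfuse cis and equalize the salt.

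Record two to three minutes per condition at ±30 mV, using 0.1, 1, 10, 100 and 1,000 µM free cytosolic calcium, checked with your electrode. Use 40 nM calcium with 2 mM ATP to expose differences hidden at rest, then add 1 mM free magnesium. Finish with ryanodine, whose long-lived subconductance state confirms identity. Aim for six to ten channels per construct, ideally from three preparations.

Freeze the variant that differs most with ATP, alongside identically prepared wild type. In CHAPS/lipid, start with EGTA and no agonists. CHAPS probably favors opening, so a variant that is closed in resting bilayers can be mostly open on grids while wild type stays closed. Not every variant will be, so classify a pilot dataset, expecting open fractions to follow the ATP recordings only in rank order. If you get just one state, try calcium-free calmodulin. Calcium, ATP and caffeine together are the usual open-state fallback. Start expressing both variants now, since neither is purified. If bilayers still aren't working by week three, tritiated ryanodine binding can make the choice.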